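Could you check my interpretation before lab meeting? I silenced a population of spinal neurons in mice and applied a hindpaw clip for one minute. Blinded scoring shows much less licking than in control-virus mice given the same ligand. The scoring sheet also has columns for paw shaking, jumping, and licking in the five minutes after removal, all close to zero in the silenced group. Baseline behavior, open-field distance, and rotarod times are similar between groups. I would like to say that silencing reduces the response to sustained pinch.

Licking during a pinch can fall either because a mouse responds less or because it responds so strongly that shaking takes over. The second explanation becomes a concern when shaking rises or was never examined, especially if licking persists after release. Your silenced mice barely shake, jump, or lick afterward, so nothing has replaced the missing licking. They also move normally. Your interpretation is sound, and the usual analysis will do.

1. Keep licking during the clip minute as the outcome, with one value per mouse.
2. Compare silenced and control animals using your planned test. For independent groups, Welch's t test is reasonable if the values are not badly skewed. A Mann-Whitney test is an alternative.
3. Plot every animal and give the group difference with its confidence interval.
4. Include the other behavioral columns and the movement results as supporting data. There is no need to rescore.

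At lab meeting, you can say that silencing these neurons reduces pain behavior during sustained pinch without detectable motor impairment.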